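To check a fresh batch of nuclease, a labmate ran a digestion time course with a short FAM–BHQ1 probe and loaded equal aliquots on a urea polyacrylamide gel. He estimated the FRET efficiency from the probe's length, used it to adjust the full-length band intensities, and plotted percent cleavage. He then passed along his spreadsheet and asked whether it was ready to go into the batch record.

The spreadsheet is not ready, because it may seriously understate the enzyme's activity. A distance calculation presumes a working quencher. BHQ1 can lose the bulk of its effect in a denaturing gel, to the point that uncleaved probe is less than twofold dimmer than product. Chemical modification is thought to be responsible, though this remains an inference. Multiplying an already bright band by a large theoretical factor makes much of the digestion seem not to have happened.

He can test his factor with the data he has. For each lane, he should add the product intensity P to f × S, where S is the full-length intensity and f is his multiplier. Totals that shrink over time point to an excessive f, unless material is being lost.

He should then run equal moles of untreated and completely digested probe under the same conditions, scanning without stain. The digested signal divided by the untreated signal, each with background removed, is the proper f. The values for the record are P/(P + f × S), recalculated with that number.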